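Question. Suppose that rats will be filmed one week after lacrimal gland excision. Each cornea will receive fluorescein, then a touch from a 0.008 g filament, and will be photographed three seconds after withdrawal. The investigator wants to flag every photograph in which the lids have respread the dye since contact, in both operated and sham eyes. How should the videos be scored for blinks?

Model answer. A touch offers two occasions for blinking, pressure and release, and a single score would merge them. Merging misleads when we need to know about one part and another moves against it. Bacteria near an inhibitory antibiotic dose, for instance, can shift their spectra in opposite directions, so that their average looks untreated.

Such opposition may well occur here. At one week, operated eyes can blink less under pressure but often on release, so a pooled score could falsely suggest hypersensitivity.

However, the investigator is asking only whether the lids have swept the dye. A blink does that whenever it begins, so dividing the blinks by phase could not change which photographs are flagged. Watch each video from contact to photograph, record one yes or no for any blink, and flag every yes.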